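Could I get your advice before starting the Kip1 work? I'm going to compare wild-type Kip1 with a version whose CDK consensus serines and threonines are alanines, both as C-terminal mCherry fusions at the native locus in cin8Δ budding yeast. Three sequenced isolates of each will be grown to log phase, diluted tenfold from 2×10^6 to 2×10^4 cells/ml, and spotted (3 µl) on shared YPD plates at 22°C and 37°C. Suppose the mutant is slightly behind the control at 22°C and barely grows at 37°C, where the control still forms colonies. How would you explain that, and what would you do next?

My first question is what separates these strains besides the alanines. They share the locus, tag, cin8 deletion and plate, and three sequenced isolates make a stray mutation unlikely. Without Cin8, cells depend on Kip1 to separate their spindle poles, so growth should be a sensitive readout of its function.

I do wonder whether mCherry weakens Kip1, since a shared handicap needn't cancel if it pushes one version below a threshold. But the tagged control forms colonies at 37°C with no Cin8 to help, so the fusion works reasonably well. To create the whole difference, the tag would have to make otherwise harmless substitutions nearly lethal. That seems unlikely, and nothing here suggests such an interaction. It might shift the temperature at which growth fails, but the alanines would still be responsible for the difference.

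I take more seriously that alanine removes a hydroxyl group as well as a phosphorylation site. A substitution in the motor domain could impair folding, and even modest destabilisation can cause heat sensitivity. That leaves the growth comparison intact, but means it cannot establish that phosphorylation is what matters.

I would read this as a partial loss of Kip1 function, nearly sufficient at 22°C and inadequate at 37°C, most likely causing failed spindle assembly and consistent with CDK promoting Kip1 activity. Next I would release synchronised cells at 37°C with a spindle pole marker, expecting large-budded mutant cells with duplicated but unseparated poles. I would compare Kip1 abundance by blot and localisation by mCherry at both temperatures, since normal levels and localisation would argue against gross misfolding. Then I would map the responsible sites with single substitutions and test whether they are phosphorylated in cells in a Cdc28-dependent way. Rescue by acidic substitutions would add support, although failure to rescue would say little.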